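Measurements that pass through the same weak step can agree and still be wrong.

A narrow X-ray beam reveals how a metal is bound in a leaf only where the metal is fairly plentiful. Hotspots and apparent background points may therefore match while both omit dilute tissue. This possibly explains why bulk samples can show a different dominant binding partner.

Likewise, two stained markers of DNA damage, 53BP1 and γH2AX, can fade together in certain repair mutants while the DNA remains broken. They belong to one signalling pathway, which may itself be impaired. In both fields, the useful check is one that bypasses the shared step.

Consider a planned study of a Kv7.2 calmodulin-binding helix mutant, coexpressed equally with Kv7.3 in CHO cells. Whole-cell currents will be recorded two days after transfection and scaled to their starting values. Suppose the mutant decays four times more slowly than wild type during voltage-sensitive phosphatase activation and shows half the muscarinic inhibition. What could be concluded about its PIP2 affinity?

The phosphatase and receptor correspond to the two sets of leaf points, or the two markers. Both reveal affinity only if loss of current reflects binding strength, and slow lipid exchange could break that link for both. Although this mechanism is unconfirmed, a few such mutants do appear to need more PIP2 while looking like tighter binders.

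The result would thus establish reduced sensitivity to depletion and leave affinity unresolved. To find the direction, measure unscaled current density at +40 mV with and without PIP5K, which raises PIP2. Match channel DNA amounts and check surface expression. A basal deficit that the kinase abolishes supports lower apparent affinity. Tabulate decay and recovery half-times separately, and do not convert them into a dissociation constant.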